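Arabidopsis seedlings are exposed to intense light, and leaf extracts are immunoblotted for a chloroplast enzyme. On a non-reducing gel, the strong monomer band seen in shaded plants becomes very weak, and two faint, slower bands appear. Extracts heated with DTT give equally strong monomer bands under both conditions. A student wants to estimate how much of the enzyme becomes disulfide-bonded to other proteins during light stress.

**1. The new bands are faint, although a strong band has nearly gone. Why does that matter?**

Signal is unaccounted for. Most of the enzyme might remain at monomer size, reversibly modified so that the antibody misses it. Adding DTT to the extract restores the band whether the enzyme was masked or complexed.

**2. Which experiment distinguishes these possibilities?**

A diagonal gel does, because reduction follows separation. Block thiols with N-ethylmaleimide before extraction and run a non-reducing lane. Excise it and incubate it in 500 mM DTT at 65 °C for 15 minutes, adjusting the concentration until recovery levels off. Run the strip across a second gel under reducing buffer, then blot.

**3. How is the result read?**

Enzyme that migrated as monomer gives a spot on the diagonal, D. Enzyme released from complexes gives spots at the same height, totaling C. With unsaturated signals, C/(C + D) approximates the complexed share, though large complexes may be undercounted. Masking has been inferred for just one protein, so test it here by asking whether this share falls well below the fractional monomer loss.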